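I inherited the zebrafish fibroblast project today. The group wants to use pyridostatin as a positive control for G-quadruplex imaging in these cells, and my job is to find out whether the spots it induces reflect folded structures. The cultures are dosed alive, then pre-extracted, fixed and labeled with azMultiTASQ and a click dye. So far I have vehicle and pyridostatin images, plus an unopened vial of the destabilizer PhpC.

My instinct is to add PhpC and look for fewer spots, but that assumes it adds none of its own. In this preparation it can push counts up, by about half in nuclei and severalfold in cytoplasm. Doubly treated cells could then look as spotty as pyridostatin-treated cells even if the ligand's effect had shrunk. That behavior is thinly documented and unexplained, so I must measure it in fish cells.

I therefore need vehicle (V), ligand (L), PhpC alone (P) and the combination (PL). I'll give 20 µM PhpC an hour's head start, then add pyridostatin for four hours, trying 2 µM first. I'll score nuclei and cytoplasm separately, with fixed thresholds and nucleoli excluded.

What matters is how far the ligand lifts each background. Provided L/V clearly exceeds one, I'll compute R = (PL/P)/(L/V) from each independent run's means and test whether log R falls below zero. A large P could lower R unaided, so I also want PL − P smaller than L − V, with spots still resolvable. P/V gets its own plot.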